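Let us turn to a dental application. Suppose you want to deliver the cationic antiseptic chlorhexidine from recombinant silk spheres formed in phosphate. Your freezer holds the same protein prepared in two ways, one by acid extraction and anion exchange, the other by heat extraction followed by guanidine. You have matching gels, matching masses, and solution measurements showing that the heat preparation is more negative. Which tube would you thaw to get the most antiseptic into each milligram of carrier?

The zeta potential of a dissolved protein need not predict that of a particle built from it. Packing can change which residues face the water, and purification can influence packing, perhaps through beta-sheet already present in the stock. Thus the less negative, acid-extracted silk can become spheres roughly twice as negative. With doxorubicin, that can mean about two-thirds more cargo. Support for this is narrow, and hydrophobic binding probably contributes, so chlorhexidine needs its own test.

You should therefore thaw both tubes. Salt them out under identical conditions, wash away the phosphate, measure particle zeta potential in 10 mM NaCl, and look for pores by electron microscopy. Then soak equal sphere masses in antiseptic overnight and divide the amount lost from solution by the mass of spheres. Repeat with a neutral compound. If only the antiseptic gains, electrostatics is a likelier explanation than surface area alone.

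What if you prefer small, smooth particles? Precipitate the acid stock, dissolve it in guanidine thiocyanate, and dialyze. That evens out size and texture, but you must still find out what it does to charge and uptake.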